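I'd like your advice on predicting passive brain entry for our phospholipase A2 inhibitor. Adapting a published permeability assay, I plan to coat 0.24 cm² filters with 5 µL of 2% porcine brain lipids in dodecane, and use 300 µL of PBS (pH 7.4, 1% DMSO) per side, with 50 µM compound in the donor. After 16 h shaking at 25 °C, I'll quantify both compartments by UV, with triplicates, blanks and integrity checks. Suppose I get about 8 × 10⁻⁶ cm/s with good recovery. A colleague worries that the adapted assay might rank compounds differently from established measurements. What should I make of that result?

Let's first see whether 16 hours leaves us in a measurable range. The rate constant for equilibration is permeability times area times the sum of the reciprocal volumes, so we have 8 × 10⁻⁶ × 0.24 × 6.7, or about 1.3 × 10⁻⁵ per second. That gives a half-time of roughly 15 hours, and we finish with about 13 µM in the acceptor and 37 µM in the donor. Both are comfortably away from the 25 µM equilibrium and should be readable by UV. Back-diffusion matters, so we use the logarithmic two-compartment equation. Good recovery tells us that little is lost to lipid, plastic or precipitation.

Now, could the adaptation reorder compounds? We have about 20 µL of lipid solution per cm², within a factor of two of the usual loading, with essentially the standard composition and pH. A thickness change mostly scales permeabilities together. Unstirred water layers can compress the ranking of fast compounds, but with shaking their limit is roughly several times 10⁻⁵ cm/s or higher, and they would only lower our value. The customary threshold for high permeability is about 4 × 10⁻⁶ cm/s, so we would need a twofold overestimate just to become borderline, and fourfold to be classed as poor. Nothing here suggests that.

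We should read the result as predicting good passive brain entry. A few reference drugs, such as verapamil and atenolol, would anchor the scale for your colleague. Actual brain exposure will also depend on efflux, plasma binding and clearance.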